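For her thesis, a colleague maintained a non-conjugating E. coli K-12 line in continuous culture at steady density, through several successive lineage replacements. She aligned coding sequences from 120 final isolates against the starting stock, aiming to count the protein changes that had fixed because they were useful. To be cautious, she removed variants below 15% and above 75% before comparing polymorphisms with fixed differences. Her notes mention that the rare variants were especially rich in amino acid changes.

**Review.** Her cautious filter probably raised the estimate. The rare amino acid variants suggest weakly deleterious mutations, which sweeps can fix when nothing recombines. She deleted the frequency class that reveals this.

She should confirm that R = non-synonymous/(synonymous + 1) falls clearly from rare to intermediate variants and that her original estimate is positive. If so, she should restore unfixed variants above 75% and recompute a = non-synonymous fixations − R × synonymous fixations, presenting both versions. Dominant clonal interference would instead justify her ceiling, while dominant background selection could make both figures too low.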